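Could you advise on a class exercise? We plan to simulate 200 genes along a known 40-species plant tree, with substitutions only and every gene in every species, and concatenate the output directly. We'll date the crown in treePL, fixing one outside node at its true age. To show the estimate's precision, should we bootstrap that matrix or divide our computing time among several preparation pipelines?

Most people would question a lone calibration, but yours is correct by construction.

What catches my eye is that all the bootstraps would share one matrix. Resampling hides uncertainty whenever debatable decisions went into making the thing resampled. With real reads, assembly, alignment and sample filtering can move a treePL age far outside its interval while leaving the backbone unchanged, which is why one re-dates under alternatives and reports the spread.

Your matrix involves no such decisions. There are no reads to assemble, the columns are already correctly aligned because nothing was inserted or deleted, and every completeness threshold would keep every species.

Take the first option. Cross-validate smoothing, date the bootstrap trees, and present their interval as the estimate's sampling precision.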